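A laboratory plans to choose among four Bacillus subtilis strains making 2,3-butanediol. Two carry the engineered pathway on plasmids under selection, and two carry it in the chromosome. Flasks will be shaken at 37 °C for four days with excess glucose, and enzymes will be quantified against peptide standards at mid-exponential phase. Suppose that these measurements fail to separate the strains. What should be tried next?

The measurement covers the opening hours of a process lasting days. When candidates tie at such a point, they may be truly equivalent, or their differences may not yet have appeared. Greater precision cannot decide between these possibilities, because the missing information lies at another time.

These flasks will spend most of the run beyond exponential growth, with sugar left to convert. A strain that loses its enzymes then would score as well as one that keeps them, and the laboratory might choose on convenience and discard its best producer. There is a precedent in gas-fed clostridia, where plasmid and chromosomal pathways can begin at similar levels, after which the plasmid's output declines in spite of the antibiotic. That pattern is thinly documented and unexplained, so in Bacillus it is a possibility to test.

The next experiment should move the harvest, treating late changes as a possible distinguishing trait of the strains. Record density, pH and product in a pilot, then sample triplicates as each strain enters stationary phase, before lysis lowers the density. Keep pH regimes alike, and match antibiotic exposure where resistance permits. This one harvest can rank late abundance. Telling fading from steadily weak expression also requires an early exponential sample from the same flasks. Compare the stationary ranking with final butanediol titers, and follow the titers if the two conflict.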